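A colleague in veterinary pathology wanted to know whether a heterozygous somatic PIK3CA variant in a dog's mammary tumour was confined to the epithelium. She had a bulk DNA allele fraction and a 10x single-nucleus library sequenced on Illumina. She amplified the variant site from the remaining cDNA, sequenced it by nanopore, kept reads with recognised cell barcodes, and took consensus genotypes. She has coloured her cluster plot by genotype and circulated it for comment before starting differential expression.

Redraw the plot using only molecules whose barcode and UMI are also assigned to PIK3CA in the Illumina data. Barcode matching alone can greatly inflate mutant calls, which could make normal stroma look like part of the clone. Consensus shows that reads agree with each other, but reads copied from a spurious molecule agree too. PCR chimeras and tag errors are plausible sources, although unproven.

Begin by tabulating the gene's barcode and UMI pairs in retained nuclei from the short-read alignments. Variant-spanning nanopore reads that match the table become the strict set, and the present reads remain as the permissive set. Process them separately, collapsing reads into quality-weighted UMI consensuses and then into nuclear genotypes, ideally with a Bayesian model. Even the permissive set may reach only a fifth of nuclei.

Next, test both against the bulk variant allele fraction (VAF). With n molecules per genotyped nucleus, expect a mutant share near 2 × VAF × mean(1 − 0.5^n), provided the locus is diploid. The 0.5^n term represents carriers whose mutant allele went unsampled. Look also at immune cells, which should be negative. A severalfold excess, or calls in cells independently shown to lack the variant, warrants higher read and UMI thresholds and another pass.

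Do not delete a strict call merely because it is surprising. In cortical dysplasia, for example, labs still differ over microglia, and strictly called mutant microglia need a DNA check before being filtered. Unexpected fibroblast calls here deserve the same care.

State which types carry the variant from the strict plot, marking thinly genotyped clusters as unresolved. That plot may look cleaner partly because it has fewer calls, and its error rate is not established. Then use the permissive calls for differential expression inside carrier types only. Check that strict calls give the same directions, and verify important findings with joint DNA and RNA profiling where feasible. If the transcript is scarcely detected, genotype DNA instead.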